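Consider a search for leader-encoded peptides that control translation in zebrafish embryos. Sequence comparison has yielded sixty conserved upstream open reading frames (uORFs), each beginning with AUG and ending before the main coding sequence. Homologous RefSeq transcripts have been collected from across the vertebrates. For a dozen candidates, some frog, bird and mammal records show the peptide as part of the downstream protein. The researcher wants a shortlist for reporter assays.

Discarding those twelve as misannotated N-termini could remove real regulators, because one gene can yield both separate and fused splice forms. In plants, a true regulator can appear fused in roughly one homologous transcript in four, across widely separated lineages.

For each candidate with ten or more homologous transcripts, count those whose uORF match lies inside the largest ORF, in any frame. Divide by the total, fused plus separate.

The decisive step is calibration. Score established vertebrate peptide-dependent uORFs in the same database release, and choose a cutoff that keeps them. The plant rule of setting aside ratios of 0.3 or more cannot be assumed to transfer. It has no measured error rates, and its support near the boundary rests on one family.

Among candidates below your cutoff, require conservation of the same peptide region in at least three orders and a median pairwise Ka/Ks below 0.5, using one sequence per order. Then inspect protein records and splice variants. Label candidates with widespread minority fusions as ambiguous, and leave them on the assay shortlist.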